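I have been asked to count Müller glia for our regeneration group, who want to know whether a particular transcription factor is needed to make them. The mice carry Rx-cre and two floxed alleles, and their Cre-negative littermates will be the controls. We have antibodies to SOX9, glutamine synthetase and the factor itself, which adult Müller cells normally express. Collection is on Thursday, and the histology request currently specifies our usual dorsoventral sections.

Before I submit that request, I need to know where the gene is actually gone. Rx-cre can delete completely in nasal retina while leaving patches intact elsewhere. A dorsoventral cut through the optic nerve head would miss the nasal side, and glia from unrecombined progenitors could make an essential factor seem optional. That pattern rests on qualitative evidence from one colony, so I will check ours.

I will mark each eye before removal and record whether it is left or right. Oriented wholemounts stained for the factor will give me a deletion map, which I will use to choose regions before looking at glial numbers. If nasal deletion holds, I will request nasotemporal sections through or near the nerve head. My main comparison will be nasal SOX9-positive nuclei in the inner nuclear layer, against nasal controls at equal eccentricity, with glutamine synthetase as confirmation. Temporal counts get their own column.

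Finally, I will co-stain the remaining glia for the factor. Positive cells escaped Cre, while negative ones show that Müller cells can persist without it.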